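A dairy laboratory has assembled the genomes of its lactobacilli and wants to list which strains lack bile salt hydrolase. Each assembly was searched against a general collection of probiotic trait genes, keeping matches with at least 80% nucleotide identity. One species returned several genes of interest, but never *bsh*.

A hit requires both carriage and sufficient resemblance to the reference. Genes diverge between species, so a foreign reference may fall below the cutoff. Strains of one species often share similar alleles, so they can all fail together. Divergence probably explains why ABRicate with VFDB, at 80% identity and 60% coverage, can miss every *Yersinia enterocolitica ail* carrier while detecting other genes and *Y. pseudotuberculosis ail*. It follows that your control must match both gene and species. Run a known *bsh* carrier of that species with identical settings, then confirm absences by annotation.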